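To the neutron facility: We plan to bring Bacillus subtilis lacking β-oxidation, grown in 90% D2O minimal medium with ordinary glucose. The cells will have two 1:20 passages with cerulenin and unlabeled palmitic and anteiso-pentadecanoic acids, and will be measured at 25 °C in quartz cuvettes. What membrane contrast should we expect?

Any prediction rests on how much old material your transfers remove. Dilution gives the smallest possible remainder, since it assumes that nothing is being added back.

Here the old material is the cells' own fatty acid, which is partly deuterated in your medium. Anything above the calculated 0.25% will bring the membrane closer to its deuterated surroundings, so expect that contrast may be weaker than calculated, by an amount we can't predict.

Under these conditions, clearance and adaptation can require five to eight passages, perhaps because synthesis doesn't stop at once. Please allow for that many, and analyze methyl esters by GC/MS at each, until iso-branched chains and anteiso-17:0 are undetectable. Alongside, carry a cerulenin culture without fatty acids, which should not grow. Then send us the measured composition of the harvest, and we will calculate the contrast from that.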